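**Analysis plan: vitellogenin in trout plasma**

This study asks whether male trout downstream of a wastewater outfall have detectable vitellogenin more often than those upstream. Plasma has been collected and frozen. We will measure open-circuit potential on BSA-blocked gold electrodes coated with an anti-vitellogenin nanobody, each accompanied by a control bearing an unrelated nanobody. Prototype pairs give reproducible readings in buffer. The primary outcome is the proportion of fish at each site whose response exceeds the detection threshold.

A nanobody control electrode can change potential after exposure to proteins that it does not retain, even when blocked with BSA. Neither buffer runs nor measurements of retained mass reveal this behavior. Because specific responses may be on the order of ten millivolts, subtracting a control that has moved a few millivolts could misclassify a fish.

**Preparation.** Nanobodies will be coupled in buffer containing 0.1% BSA, with subsequent rinses in that buffer and 1× PBS. To suppress the protein-induced shift, all sensing and control electrodes will then be held overnight at 4 °C in 1× PBS containing 10 nM lysozyme. This is the critical preparation step.

**Acquisition.** Electrodes will receive a 1× PBS rinse and 15 minutes in blank sample buffer at room temperature. They will be rinsed and read in 0.001× PBS to establish baseline. Samples will be applied for 15 minutes at physiological ionic strength, with rinsing and reading unchanged.

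**Validation.** The treatment has little supporting evidence and no established mechanism. Spare controls, with and without it, will therefore encounter the entire standard range and vitellogenin-free plasma. Acceptance requires treated controls to remain within blank variability and treated sensors to retain their target response. Sensors will also be tested against unrelated proteins, as different nanobody surfaces need not shift in the same direction.

**Calculation.** For each electrode, ΔE equals the sample reading minus baseline. These values will be plotted individually to verify that concentration dependence arises at the sensor, before calculating ΔE(sensor) − ΔE(control). A positive call requires the sensor's shift to lie more than three standard deviations beyond the mean of protein-exposed controls, in the binding direction.

**Contingencies.** Individual plasmas may still disturb a control and will be flagged. If cationic lysozyme interferes, as it may with acidic analytes, other dilute protein blockers will be screened against the same criteria. Treatment may be dropped if untreated controls pass validation.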